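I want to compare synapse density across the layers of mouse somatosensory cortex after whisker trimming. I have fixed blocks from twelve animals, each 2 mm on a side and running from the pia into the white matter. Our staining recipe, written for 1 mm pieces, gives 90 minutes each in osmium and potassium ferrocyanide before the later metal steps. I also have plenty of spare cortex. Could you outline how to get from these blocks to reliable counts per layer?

Settle the ferrocyanide time first, because uneven staining could masquerade as a difference between layers. Ninety minutes may leave the middle faint. Yet this bath also strips osmium from the outside inward, putting layer 1 at risk, and very long soaks at room temperature can disintegrate tissue. Osmium's depth-squared scaling therefore cannot choose the time for you.

If a validated protocol covers your blocks, adopt all of it. A room-temperature bath of 17–22 hours followed by more osmium can stain 2 mm brain evenly, although some labs report damage past about 12 hours, for unknown reasons.

Otherwise, osmicate spare blocks and confirm penetration to the centre. Give them 1.5, 6, 12, 18 or 24 hours in buffered 2.5% ferrocyanide at room temperature, then identical later steps, including further osmium. Compare edge and core by electron microscopy. A pale rim suggests too long, and weak central membranes suggest too short.

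Process all twelve animals at the shortest time that makes synapses clear in every layer, then count blind to treatment.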